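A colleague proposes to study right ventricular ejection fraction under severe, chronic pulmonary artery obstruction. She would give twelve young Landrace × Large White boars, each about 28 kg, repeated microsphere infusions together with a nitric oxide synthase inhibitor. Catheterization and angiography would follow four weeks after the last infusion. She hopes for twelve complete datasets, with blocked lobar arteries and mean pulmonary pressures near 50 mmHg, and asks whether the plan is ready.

In boars of this type, pressures near 50 mmHg and lasting large-artery blockage can be obtained with long silk suture and nothing else. Both are present four weeks after embolization, along with a reduced right ventricular ejection fraction. Microspheres lodge downstream of the lobar arteries she wants blocked, and the inhibitor brings cardiovascular effects of its own.

I recommend replacing both with 15 cm strands of size 0 silk. Under room-air ventilation at normal carbon dioxide, she should wash them individually through a pulmonary artery sheath with saline, expecting 15–30 at a sitting. Three sittings at weekly intervals cover the left, right and left sides, always avoiding the right cranial lobe artery. Each finishes when mean pulmonary pressure goes above its limit, which is 40, then 45, then 50 mmHg. She must finish early if output declines, mean systemic pressure slips under 60 mmHg or contrast shows complete occlusion.

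Her numbers also need revising, because about one animal in four may be lost during induction. She should resubmit with silk alone and sixteen boars.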